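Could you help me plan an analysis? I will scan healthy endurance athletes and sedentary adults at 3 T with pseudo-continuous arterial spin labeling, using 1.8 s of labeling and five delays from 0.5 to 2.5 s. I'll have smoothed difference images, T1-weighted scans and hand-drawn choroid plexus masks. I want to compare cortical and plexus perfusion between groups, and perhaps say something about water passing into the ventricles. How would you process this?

Fit cerebrospinal fluid (CSF) alongside gray and white matter when you correct for partial volume. Otherwise, signal in ventricles and sulci gets counted as tissue perfusion. Expect the extra term to lower estimates beside fluid, moving cortex by around 10% and plexus by around 30%.

First, resample all three fractions to the perfusion grid, with your plexus masks assigned to gray matter. Next, at all five delays, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in 5 × 5 in-plane kernels. ΔM is your difference signal, each p is a fraction, and each m is a compartment's signal. Calculate perfusion from mGM.

Rerun the group comparison without CSF. If the answer stands, report the three-compartment fit. If it changes, that won't tell you which fit is right, so keep the term, inspect the segmentation, match the maps' blur to the images, and report both.

As for water entering the ventricles, mCSF peaks much too early to measure it, probably owing to arterial contamination. For that question, schedule a longer scan with echo times of about 1.3–1.8 s.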